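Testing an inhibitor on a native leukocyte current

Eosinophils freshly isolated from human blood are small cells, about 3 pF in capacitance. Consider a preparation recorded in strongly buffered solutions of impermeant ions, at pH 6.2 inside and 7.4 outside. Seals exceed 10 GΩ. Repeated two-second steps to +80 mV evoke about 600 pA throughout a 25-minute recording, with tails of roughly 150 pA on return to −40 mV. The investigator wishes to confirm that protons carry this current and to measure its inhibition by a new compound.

Most investigators would begin with step families and tail reversal measurements, and here that is the correct choice. It becomes unreliable when currents fall below about 100 pA, as they often do in monocytic suppressor cells from tumors. Leak then contaminates the tiny tails and pulls reversal toward zero, while repeated long steps appear to shorten recordings. Leak-corrected ramps, supported by pH responses and a reference blocker, are useful in those circumstances.

These eosinophils are equally small, but their currents are large and durable. A 10 GΩ seal passes only 7 pA at −70 mV, which is minor beside the tail conductance. The standard procedure therefore applies.

1. Hold at −80 mV and apply two-second steps from −60 to +80 mV in 20 mV increments. Allow enough time between pulses for internal pH to recover.
2. Estimate leak from subthreshold steps and subtract it. Plot end-of-step current against voltage.
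3. Activate the channels with a fixed prepulse, then repolarize to voltages between −100 and −30 mV. Find the voltage at which the decaying tail changes sign.
4. Compare this with the Nernst prediction, E = −59 mV × (outside pH − inside pH), or about −70 mV. Repeat at another bath pH to confirm that reversal follows the gradient. If it falls short, try a smaller prepulse, since large currents deplete internal protons.
5. Return to pH 7.4, obtain a steady baseline with a repeated test step, and apply the compound until its effect levels off.
6. Report I(drug)/I(baseline) alongside vehicle controls recorded over the same interval.
7. Repeat the family and tails in the compound, then wash it out. A changed reversal suggests altered internal pH, while a changed time course or threshold points to an effect on gating.

Steps and tails give direct evidence of selectivity and kinetics, and should be preferred whenever the cells support them.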